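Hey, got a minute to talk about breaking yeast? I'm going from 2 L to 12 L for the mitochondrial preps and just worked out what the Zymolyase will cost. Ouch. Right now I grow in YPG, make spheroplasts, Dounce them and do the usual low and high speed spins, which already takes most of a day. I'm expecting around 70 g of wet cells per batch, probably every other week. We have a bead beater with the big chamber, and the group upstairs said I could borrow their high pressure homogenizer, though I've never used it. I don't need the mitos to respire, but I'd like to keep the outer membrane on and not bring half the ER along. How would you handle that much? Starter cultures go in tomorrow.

Use the bead beater. Suspend the cells in cold 0.6 M sorbitol, 20 mM HEPES pH 7.4, 1 mM EDTA and 1 mM PMSF. Half fill the chamber with 0.5 mm glass beads, top up to exclude air, and use the ice jacket. Try five 20 second bursts with two minute rests, stopping around 70% breakage by microscope.

Do your usual spins, then remove most ER on a 15/23/32/60% sucrose gradient (134,000 g, one hour), collecting the 32/60 interface.

Beads damage some outer membranes, so compare proteinase K protection of an intermembrane space protein against a small spheroplast prep. If it's poor, homemade lyticase makes spheroplasting affordable. I'd skip the homogenizer, which tends to fragment organelles. Put the beads in the fridge when you start your cultures.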